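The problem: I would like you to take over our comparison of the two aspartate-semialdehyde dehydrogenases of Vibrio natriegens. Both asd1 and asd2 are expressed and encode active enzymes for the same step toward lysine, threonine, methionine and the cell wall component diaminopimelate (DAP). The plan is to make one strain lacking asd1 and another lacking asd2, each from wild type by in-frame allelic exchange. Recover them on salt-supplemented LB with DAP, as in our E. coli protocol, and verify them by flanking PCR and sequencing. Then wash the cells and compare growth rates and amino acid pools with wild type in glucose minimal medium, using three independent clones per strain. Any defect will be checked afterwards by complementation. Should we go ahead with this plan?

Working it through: What could stop me from recovering these strains? Losing all Asd activity causes lysis without DAP, and I cannot assume that Vibrio natriegens takes up DAP as well as E. coli does. But each strain is made from wild type and keeps a second expressed, active enzyme. Poor uptake would matter greatly for a double deletion, whereas here the supplement is probably just insurance. LB also supplies lysine, threonine and methionine, reducing the demand on the remaining enzyme.

One enzyme might still carry most of the flux, leaving its mutant slow or unable to grow on glucose. That would be an informative result, and recovery on supplemented rich medium gives me a good chance of seeing it. Suppressors could hide such a defect, but permissive recovery limits their advantage, and disagreement among three independent clones would probably expose them.

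Could the deletions disturb neighbouring genes? Keeping them in frame makes polarity unlikely, and sequencing confirms the junctions. An internal promoter could still be lost, but the planned complementation addresses that, so I have no reason to add anything.

I also wonder about nutrients carried into minimal medium. The cells are washed, and internal reserves should dilute within a few doublings, so ordinary exponential-phase measurements will reflect their own synthesis. I know this organism needs sodium, but that belongs to its normal wash and growth media, and the salted LB shows that the requirement is already recognized. I also know that vibrios use aspartate semialdehyde to make ectoine, so the two enzymes might divide their work differently at high salinity. That would not invalidate a comparison in one shared medium.

Finally, both mutants may grow normally. This would show that either enzyme suffices under these conditions, and the amino acid pools could still reveal unequal contributions.

None of these objections gives me a reason to change the design, and I am quite confident that it will give an interpretable comparison. Yes, we should go ahead as written.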